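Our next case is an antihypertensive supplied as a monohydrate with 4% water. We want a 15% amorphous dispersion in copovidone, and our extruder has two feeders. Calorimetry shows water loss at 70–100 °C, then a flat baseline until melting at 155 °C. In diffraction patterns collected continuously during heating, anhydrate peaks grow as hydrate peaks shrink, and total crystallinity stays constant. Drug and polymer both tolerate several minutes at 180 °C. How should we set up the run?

You may recall that some hydrates become disordered when their water leaves, then recrystallize before a preblended polymer has softened. For those, we melt the polymer and plasticizer first, cool the melt, and introduce the hydrate just before intensive kneading.

But look at the diffraction here. One crystal turns directly into another, with no loss of crystallinity along the way. The calorimetry agrees, since there is no recrystallization exotherm. We have no disordered intermediate to capture, and feeding into a cool melt would merely embed crystals in stiff polymer. An ordinary preblend with a rising temperature profile is the right choice.

First, correct the weighing for water. For each 100 g of dry product, you need 15 / 0.96, or about 15.6 g of monohydrate, and 85 g of copovidone on a dry basis.

Second, blend the powders until uniform and meter them through the main throat. One feeder is enough.

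Third, keep the throat cool and raise the following zones toward 160–165 °C. In this process, heat and mixing remove the crystals, so place the kneading blocks where the polymer is soft and the drug can melt and dissolve.

Fourth, vent downstream of the mixing section, so that released water does not foam the strand. Watch the torque and measure the melt temperature, keeping it below 180 °C and the residence time short.

Fifth, cool the strand promptly and protect it from humidity, because copovidone takes up water.

Finally, examine thin pieces by polarized light microscopy, alongside diffraction and calorimetry. Measure drug content, degradation products and residual moisture, then go on to dissolution and storage testing. If crystals survive, you can increase mixing, add heat within the stability limit, or reduce the loading, just as you would for any crystalline drug.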